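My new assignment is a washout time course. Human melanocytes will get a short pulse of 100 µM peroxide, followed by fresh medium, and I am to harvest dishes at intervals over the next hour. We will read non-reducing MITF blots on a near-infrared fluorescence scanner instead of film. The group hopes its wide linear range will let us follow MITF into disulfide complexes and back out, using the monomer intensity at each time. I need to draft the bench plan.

A fluorescent band arises when protein enters the gel, transfers to the membrane and binds antibody. The scanner sees only the end of that chain, so better linearity cannot recover anything lost earlier. After peroxide, MITF's monomer band can all but disappear as upper bands emerge, yet reducing the separated lane can show that most detected MITF traveled at about monomer size. My curve therefore need not track assembly and disassembly. Adding DTT to the tubes won't settle this, since everything would collapse to one size before the run.

I need diagonal gels for untreated, pulsed and recovering cells.

1. I'll block free thiols with 100 mM N-ethylmaleimide for 5 minutes before each lysis.
2. I'll resolve 30 µg of unreduced protein on a 4–12% gel at 60 V.
3. I'll cut out the lane and incubate it in 400 µL of 500 mM DTT at 65 °C for 15 minutes. I mustn't skimp here, as bringing detection back can take 250–500 mM.
4. I'll place the strip across a second gel, cover it with reducing buffer, run at 80 V and blot. Monomer will sit on the diagonal, and MITF freed from complexes below it.

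Wherever the lane total drops, I'll also load treated and untreated lysates on both halves of a non-reducing gel. One half gets the DTT soak and the other an identical soak without DTT, and I'll blot and scan them together below saturation. A higher treated-to-untreated monomer ratio with DTT means I was missing monomer. If it stays low, I'll inspect the upper bands and well without assigning shares, because the soak might have failed.

Large complexes may be recovered badly, and these spots haven't been checked against an independent measure. I'll drop the percent-complexed curve and give the group a map of the species detected at each time.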